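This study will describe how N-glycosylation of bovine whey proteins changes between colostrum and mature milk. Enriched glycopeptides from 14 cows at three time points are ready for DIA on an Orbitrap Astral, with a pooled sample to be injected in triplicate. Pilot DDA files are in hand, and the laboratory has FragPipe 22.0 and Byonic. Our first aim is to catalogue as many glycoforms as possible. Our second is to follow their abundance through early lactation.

The catalogue will come from searching the DIA spectra directly. A DDA library made with FragPipe 22.0's default glyco-N-DIA workflow keeps only glycans that have UniMod identifiers, which can remove close to half of the identifications. Neither further milk runs nor added bovine glycans would get past that rule.

1. We will set the precursor range from the pilot identifications, starting with 3 Th windows, 4 ms injections and 30% normalized collision energy. Wider windows mix more precursors, while higher energy depletes informative Y ions.
2. We will search each DIA file in Byonic, with precursor mass and charge computed from MS1, two precursors per scan, and tolerances of 10 ppm for precursors and 20 ppm for fragments. We will not substitute DIA-Umpire, which may reach only a quarter of the depth, or MSFragger with DIA treated as DDA, which is likely to find very little.
3. Each run will be filtered to a 1% false discovery rate, and hits in the pool must recur across injections.
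4. Before measuring abundance, we will search the DDA files and export a library. Both lists will be reduced to unique peptide-glycan pairs. Retention, defined as pairs exported divided by pairs identified, will be calculated overall and per composition.
5. Compositions that disappear will be checked against the builder's UniMod table. We will try extending it or using a builder that accepts arbitrary masses. As neither repair is proven, we will recalculate retention and look for restored glycans in the quantitative output. Failing that, abundance results will be labelled as a subset of the catalogue.
6. We will review Y ions and monoisotopic assignments behind key findings, because peptide error control does not establish glycan composition.

These expectations come from limited plasma evidence. Our retention figures will show the actual loss in whey.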